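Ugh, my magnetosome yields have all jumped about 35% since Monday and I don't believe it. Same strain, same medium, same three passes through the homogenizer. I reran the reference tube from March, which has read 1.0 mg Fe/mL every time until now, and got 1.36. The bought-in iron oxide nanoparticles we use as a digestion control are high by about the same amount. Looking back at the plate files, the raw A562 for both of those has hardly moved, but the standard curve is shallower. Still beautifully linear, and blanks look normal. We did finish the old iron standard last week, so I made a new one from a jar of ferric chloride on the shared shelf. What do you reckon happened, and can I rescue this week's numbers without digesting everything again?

Your new standard is almost certainly too weak, at about 74% of its assumed concentration, and this week's numbers are recoverable. Unchanged control absorbances with a shallower curve put the fault in the standard.

Ferric chloride absorbs water readily, so a damp jar is my first guess. Check the label too: weighing hexahydrate as anhydrous would inflate results by about 67%, so that alone fits poorly. A dilution slip or precipitation in an unacidified stock is also possible.

You shouldn't need to digest anything again:

1. Get a certified iron standard, such as a 1,000 mg/L ICP solution. Failing that, make one from fresh ferrous ammonium sulfate hexahydrate in dilute acid.
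2. Run it beside the suspect standard on one plate, with matched acid and reductant. The good curve should match your historical slope.
3. Multiply this week's concentrations by the suspect slope divided by the good slope, which should be about 0.74. If the suspect slope drifted during the week, correct each plate separately.
4. Confirm that the March tube returns to 1.0 mg Fe/mL and the nanoparticle control to its usual value, then reread a few leftover digests if you have them.

Meanwhile, dividing by 1.36 gives good provisional numbers. Anything you dosed or diluted using the inflated values got about 26% less iron than intended, so correct those experiments too.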